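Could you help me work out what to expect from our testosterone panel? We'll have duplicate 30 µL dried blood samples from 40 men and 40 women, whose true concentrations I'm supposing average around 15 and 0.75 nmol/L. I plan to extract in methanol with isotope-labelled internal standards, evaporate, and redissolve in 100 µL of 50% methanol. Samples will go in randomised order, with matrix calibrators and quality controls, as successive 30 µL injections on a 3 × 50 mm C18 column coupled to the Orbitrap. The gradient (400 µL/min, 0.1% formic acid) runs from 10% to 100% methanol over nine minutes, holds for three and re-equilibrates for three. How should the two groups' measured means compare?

Let's start with a true ratio of 20 and ask what could distort it. Carryover wouldn't cancel, because a man's sample can inflate the following woman's much more than the reverse. About half the women will follow a man, so a 10% rise in their mean needs roughly 1% carryover. With a needle wash and three minutes at 100% methanol, we'd expect roughly 0.1% or less, adding about 1%. A blank after the top calibrator will confirm that.

Next, we compare samples with calibrators. Labelled testosterone corrects for ion suppression, but any endogenous testosterone in the calibrator blood must be removed or accounted for, since it would chiefly distort the women's values. That is routine with matrix calibration. Their samples put roughly 2 pg on the column, which is low but workable with targeted acquisition.

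Haematocrit also differs between the sexes. If our assumed values describe whole blood, this hardly matters. If they describe serum, men's smaller plasma fraction could trim the ratio by roughly 10%, to about 18.

We should therefore see means near 15 and 0.75 nmol/L, with the men about twentyfold higher and the women's results showing more relative measurement scatter.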